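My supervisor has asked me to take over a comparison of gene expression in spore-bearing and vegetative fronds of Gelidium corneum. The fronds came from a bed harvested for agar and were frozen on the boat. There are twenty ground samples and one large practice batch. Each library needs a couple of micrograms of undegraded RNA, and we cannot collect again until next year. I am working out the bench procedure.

Most people would reach for CTAB and lithium chloride, expecting the agar to block a column. I should choose by lineage, though. CTAB helps chiefly with browns, whose phenolics and viscous alginate overwhelm columns. Gelidium is a red with fewer such compounds, so the larger risks are probably slow RNase inactivation and losses during handling and precipitation. Guanidine followed by silica should return at least about four times as much RNA, generally in better shape. I see no reason to add phenol or buy a special polysaccharide kit.

My procedure will be as follows.

1. I will prepare a buffer of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA.
2. I will add 0.5 mL to 150–200 mg of powder before it can thaw, and vortex for one minute.
3. I will pellet the debris at 15,000 g for five minutes at room temperature.
4. I will combine the clear supernatant with one volume of absolute ethanol, transfer it to a silica RNA column and spin for one minute at 8,000 g.
5. Using that same spin, I will wash once with 400 µL of 3 M sodium acetate, then twice with 500 µL of 70% ethanol.
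6. I will dry the column for five minutes at 13,000 g and elute with 20 µL of water.
7. I will remove DNA with DNase before making libraries.

This guidance rests on very few agar producers, and season or condition could alter the outcome, so three aliquots of the practice batch go first. Plenty of RNA does not prove that it is intact, so I also want a 28S/18S ratio of at least 1.0. I will look for absorbance ratios around 2, but treat them cautiously under roughly 80 ng/µL. If I end up comparing methods that all yield enough, integrity will decide.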